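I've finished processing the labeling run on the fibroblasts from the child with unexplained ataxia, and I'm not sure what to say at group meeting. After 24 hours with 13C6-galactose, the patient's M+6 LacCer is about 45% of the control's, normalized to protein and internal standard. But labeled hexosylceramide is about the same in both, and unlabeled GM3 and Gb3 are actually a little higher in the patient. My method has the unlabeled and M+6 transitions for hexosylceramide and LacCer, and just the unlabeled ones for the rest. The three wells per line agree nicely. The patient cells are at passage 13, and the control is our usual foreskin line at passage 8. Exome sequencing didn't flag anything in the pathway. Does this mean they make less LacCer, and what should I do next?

Not necessarily. Galactose labels both of LacCer's sugars, even in high glucose, so most labeled LacCer is probably M+12, which your method misses. Higher precursor enrichment could therefore lower M+6 without reducing synthesis. Faster conversion to GM3 and Gb3 is also possible, as is ordinary variation with donor, biopsy site or passage. Agreeing wells only show technical precision.

Reinject your extracts with M+12 LacCer and M+6, M+12 and M+18 GM3 and Gb3 added, then compare summed label and labeled fractions. If the gap persists, run 6, 24 and 48 hours against three controls matched for age, site, passage and confluence before considering a synthase assay.

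At group meeting, I'd say: "M+6 LacCer is lower than in one unmatched control, but downstream lipids are preserved. We haven't shown reduced synthesis, and I'm checking the other labeled forms, which probably carry most of the label."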